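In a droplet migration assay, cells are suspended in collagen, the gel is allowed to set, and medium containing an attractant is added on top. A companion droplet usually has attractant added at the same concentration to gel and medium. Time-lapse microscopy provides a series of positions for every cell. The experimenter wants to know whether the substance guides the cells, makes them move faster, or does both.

A short step of length L at angle θ to the outward direction adds approximately L cos θ to a cell's radius. Speed is therefore s = mean(L)/Δt, while outward velocity is v ≈ mean(L cos θ)/Δt.

A slight preference in angle can shift v while leaving s unchanged. The companion droplet may have just such a preference, since any attractant adsorbed by collagen lowers the free concentration inside. That droplet still measures stimulated speed, but subtracting its v can cancel true guidance, especially when the response is weak.

The directional reference must consequently contain no attractant. With a shared window and frame interval, the estimates become:

Chemotaxis = v(medium only) − v(attractant-free).

Chemokinesis = s(both compartments) − s(attractant-free).

Verify that attractant-free v is close to zero. Loading only the gel reverses the gradient, so guidance predicts negative v there.

Outward drift in companion droplets is sparsely documented, and consumption or edges might also explain it. Measure it and report it separately. When it is positive, subtracting it gives a conservative estimate.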